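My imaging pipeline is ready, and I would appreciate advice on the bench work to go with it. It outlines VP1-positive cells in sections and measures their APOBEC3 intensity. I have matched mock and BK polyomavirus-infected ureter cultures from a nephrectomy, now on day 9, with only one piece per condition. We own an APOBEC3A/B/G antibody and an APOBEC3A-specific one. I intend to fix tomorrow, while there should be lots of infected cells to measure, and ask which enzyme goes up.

The most valuable change is to leave those cultures for another twelve days. Viral proteins accumulate well ahead of APOBEC3 in this tissue, and even a fortnight can yield extensive VP1 with only an occasional responding spot. Around day 21, infected cells are breaking down and being squeezed out apically, and APOBEC3 appears around them. You should still have many to measure.

Use the wait to revise the pipeline. Keep your VP1 mask, add a ring of VP1-negative cells around it, and make distant epithelium a third class. Compare each with mock tissue. Your current mask would exclude most APOBEC3-positive cells.

After fixation, sample multiple levels and verify by eye that there are inclusions, dissolving nuclei and extrusion sites. Run your two antibodies on adjacent sections, each with VP1. Signal with the specific antibody supports APOBEC3A, whereas signal with only the broad one suggests APOBEC3B without proving it.

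This timing has not been optimised. For the next specimen, extend it if extrusion and APOBEC3 are both lacking and the mock remains sound, or shorten it if the lining is mostly gone.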